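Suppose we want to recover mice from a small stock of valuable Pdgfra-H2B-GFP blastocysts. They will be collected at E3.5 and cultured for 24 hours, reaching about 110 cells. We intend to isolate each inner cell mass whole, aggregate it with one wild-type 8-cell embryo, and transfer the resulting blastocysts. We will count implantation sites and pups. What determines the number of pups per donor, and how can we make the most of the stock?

Start with the donor's shape. An E4.5 inner cell mass has primitive endoderm covering one face of its epiblast, so it can meet the host with either tissue.

Endoderm placed against the host ends up inside, and roughly nine in ten such aggregates make normal blastocysts. With epiblast against the host, the cells do not sort out, and endoderm remains in the trophectoderm's place.

Now follow both kinds through transfer. About three in ten implant either way. Nearly all implanted embryos of the first kind become fetuses, while those of the second kind fail before term, at a stage and for a reason still unknown.

If N embryos are transferred, all from one of these two arrangements, and a fraction f had the endoderm inward, then:

Expected implantations ≈ 0.3 × N

Expected fetuses ≈ 0.3 × N × f

Since f is absent from the first expression, implantation counts cannot reveal wasted donors. You can, however, control f. Assemble every pair under a fluorescence stereomicroscope, with the GFP-positive face touching the blastomeres.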